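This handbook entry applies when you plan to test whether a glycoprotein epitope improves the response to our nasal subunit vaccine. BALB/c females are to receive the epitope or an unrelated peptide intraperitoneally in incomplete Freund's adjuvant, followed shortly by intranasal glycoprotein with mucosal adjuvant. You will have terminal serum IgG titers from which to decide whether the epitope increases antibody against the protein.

Most people would first divide the epitope group's titer by the control's. However, at least one unrelated peptide lowers titers about threefold in this regimen, so that ratio can show a gain where none exists.

1. Include an adjuvant-only group, because you need a peptide-free baseline. Add a buffer-only group to measure the adjuvant's contribution.
2. Give every group the complete protein schedule. Neither an early pilot nor a homology search shows that a control is inert.
3. Analyze final log titers by ANOVA. Confidence intervals against adjuvant alone show which peptide moved the response.
4. If the control is lower, report suppression and judge the epitope against adjuvant alone. Accept the control if it matches within a narrow interval, and add mice if the interval is inconclusive.
5. Measure final antibodies to both peptides, since these can rise without any gain against the protein. They do not establish why a titer fell.
6. Never apply a threefold correction, because nobody knows how many controls suppress.
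7. Record an increase only when the epitope group exceeds both adjuvant alone and the control peptide.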